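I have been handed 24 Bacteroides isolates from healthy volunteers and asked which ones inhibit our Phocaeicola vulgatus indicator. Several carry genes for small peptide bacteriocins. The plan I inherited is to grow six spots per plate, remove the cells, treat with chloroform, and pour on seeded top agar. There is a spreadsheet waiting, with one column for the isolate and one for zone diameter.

That spreadsheet assumes each inhibitor stays centered on its maker. If these peptides enter agar poorly, they may be lying on the surface when I pour, and the top agar could drag them into streaks and distant islands. Measuring circles, I might discard a real producer's plate as damaged, or credit whichever isolate lay downstream.

So I will outline the footprints before removing growth, pour without swirling, and mark where and which way I poured. I will read the entire lawn, logging footprint clearing, attached streaks, and isolated patches separately. A patch does not belong to its nearest spot by default, and any isolate touched by stray clearing stays unresolved.

Most importantly, I need plates for retesting candidates alone, all six where the source is ambiguous, plus a control without a producer. Inhibition must return, though its shape may change.

Could I just spread the spots out? The evidence for transport is thin and gives no safe distance. I will pour duplicates from opposite sides to see whether the streaks turn. The diameter column becomes yes, no, or unresolved.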